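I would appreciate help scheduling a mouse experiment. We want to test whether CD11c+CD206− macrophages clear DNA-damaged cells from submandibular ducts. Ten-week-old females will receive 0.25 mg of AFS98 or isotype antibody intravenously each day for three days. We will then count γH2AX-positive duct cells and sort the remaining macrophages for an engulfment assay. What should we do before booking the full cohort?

Any extra damaged cells you count will reflect everything the antibody has changed. It markedly lowers CD11c+CD206− numbers in this gland and may remove CD206+ macrophages too. Relative sparing is possible on your schedule, but laboratories' results for that subset conflict, for reasons still unknown.

Start with four females on your exact schedule and four age-matched isotype controls. Count both subsets in one gland by flow with beads, since percentages can stay level as macrophages disappear. In the other gland, count IBA1+ cells with and without CD163, which stands in for CD206.

If both approaches show CD206− depletion and unchanged CD206/CD163+ numbers, you have selectivity in number, and your engulfment assay can probe whether survivors still work. If both populations shrink, neither alone can be blamed for failed clearance.

For sorting, provisionally guess that 5–20% of each survives. Divide 1.5 times each cell requirement by its yield per treated mouse, round up and take the greater result per replicate. Book the eight pilot mice now, and size the cohort from their yields.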